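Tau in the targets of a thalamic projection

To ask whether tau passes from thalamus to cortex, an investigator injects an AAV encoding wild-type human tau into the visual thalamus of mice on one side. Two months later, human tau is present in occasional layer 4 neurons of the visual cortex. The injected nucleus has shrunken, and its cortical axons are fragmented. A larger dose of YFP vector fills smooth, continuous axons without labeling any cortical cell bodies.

The axons are fragmented in one group and continuous in the other. Vector particles may travel to terminals and escape as these break down, so transduction of cortical neurons is a leading explanation for their tau. The YFP group never underwent this breakdown. Its negative result, even at a larger dose, lends no support to protein transfer.

The essential control puts the reporter inside a dying pathway. Deliver YFP vector together with the toxic tau dose, and compare with YFP alone, holding capsid, promoter, interval and total particles constant. Include toxic and subtoxic tau-only groups, expressing thalamic survival as 100 times the injected-side count divided by the opposite-side count.

If cortical neurons acquire YFP only with degeneration, treat the spread as nonspecific. If they acquire only tau despite degeneration and sensitive YFP staining, protein transfer gains ground.

Support for vector release is still circumstantial, since leaked reporter protein might also be taken up. Test for local synthesis with in situ hybridization for transgene RNA, and assay isolated cortical neurons for vector genomes. Tau without either favors transfer.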